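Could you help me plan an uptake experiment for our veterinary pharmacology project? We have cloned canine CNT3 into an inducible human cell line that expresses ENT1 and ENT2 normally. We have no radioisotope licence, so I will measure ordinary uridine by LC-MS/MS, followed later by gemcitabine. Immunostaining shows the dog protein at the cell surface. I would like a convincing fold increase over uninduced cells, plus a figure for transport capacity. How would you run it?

A mass spectrometer cannot tell the uridine you add from the uridine your cells already contain. It reports whatever remains unchanged at harvest. Consequently, the obvious step of blocking both ENTs with dipyridamole may increase your background, perhaps by preventing exit, although that mechanism is untested. The control can climb severalfold, enough to halve the fold increase despite a stronger induced signal.

Make the inhibitor your first experiment. Compare none, 50 nM nitrobenzylthioinosine (NBMPR, which blocks ENT1) and 5 µM dipyridamole. I would expect NBMPR to suit uridine, with no inhibitor nearly as good, but the evidence is from a single cell system and may not carry over to yours.

Seed polyornithine-coated 60 mm dishes, allowing induced and uninduced triplicates for each treatment, matching substrate-free blanks, and extra dishes for protein. Your buffer is 125 mM NaCl, 25 mM HEPES-NaOH at pH 7.4, 5.6 mM glucose and 4.8 mM KCl, plus KH₂PO₄, CaCl₂ and MgSO₄ at 1.2 mM each.

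Rest the cells in 4 mL of it at 37 °C for at least 20 minutes. Switch to 2 mL warm buffer holding 10 µM uridine and the assigned inhibitor. Stop at 10 minutes with four ice-cold 4 mL washes, then extract with 1 mL methanol.

Convert to pmol/min/mg protein and keep the treatment with the largest induced/uninduced ratio. Look at whether an inhibitor lifts the blanks, which would point to retained cellular uridine. Do not subtract them for the ratio, since that leaves a tiny, noisy denominator.

For transport, confirm that uptake is linear with time and calculate clearance as (induced rate − uninduced rate)/substrate concentration.

Finally, run all three treatments afresh for gemcitabine, using 1 µM for 5 minutes. Its blanks should be negligible, and dipyridamole may well give the widest ratio there.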